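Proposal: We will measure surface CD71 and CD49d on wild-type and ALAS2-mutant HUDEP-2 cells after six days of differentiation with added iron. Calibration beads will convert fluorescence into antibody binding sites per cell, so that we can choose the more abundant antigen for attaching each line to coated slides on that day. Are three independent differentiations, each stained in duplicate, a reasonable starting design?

Review: Two measurements here are subject to the same upset, and in that arrangement repetition can merely strengthen a shared mistake. Antibodies from different suppliers, for instance, can all pick out the wrong Western blot band, probably through a common cross-reaction. In heme-deficient, iron-loaded erythroblasts, both of your markers can drop even though morphology is less mature, making the cells appear further along than they are.

For that to mislead, however, someone must translate antigen abundance into stage. You need only the abundance itself. If the mutation lowers either protein, there really are fewer sites for attachment, and your assay should report that, whatever the cells' maturity.

Go ahead with three differentiations. Use saturating antibody, average the duplicate stains within each culture, and compare binding sites between the two antigens separately for each line.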